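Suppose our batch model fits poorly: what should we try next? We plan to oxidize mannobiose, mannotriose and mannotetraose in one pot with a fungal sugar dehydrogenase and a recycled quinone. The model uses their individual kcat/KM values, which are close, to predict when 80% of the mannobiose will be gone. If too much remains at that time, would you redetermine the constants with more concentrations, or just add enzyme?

Both options keep the assumption that parameters obtained one substrate at a time describe how an enzyme divides its effort among several. If preferences shift in a long, mixed reaction, better measurements of the separate parameters will merely reproduce the wrong prediction.

Leftover mannobiose could mean that everything is slow, or that the longer sugars are being served first. In the second case, you might blame a weak enzyme batch and keep a model that misstates the composition throughout. I raise this because a fungal AA3_1 dehydrogenase favours longer cello- and xylo-oligosaccharides in mixtures more than its constants imply. The mechanism is unsettled, and extending it to manno-oligosaccharides is conjecture.

Close constants are no assurance of equal consumption, so next I would watch all three sugars and their products in the pot. Use your real acceptor conditions, in triplicate, with single-sugar reactions alongside at the same enzyme per reducing end. At several partial conversions, obtain each fraction oxidized, f, by calibrated chromatography, and check that sugar plus product is conserved for each length, since hydrolysis could also leave extra mannobiose. Compare ln(1 − fA)/ln(1 − fB) with the efficiency ratio. If it drifts, test added products. If it holds steady, use that measured selectivity in your model.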